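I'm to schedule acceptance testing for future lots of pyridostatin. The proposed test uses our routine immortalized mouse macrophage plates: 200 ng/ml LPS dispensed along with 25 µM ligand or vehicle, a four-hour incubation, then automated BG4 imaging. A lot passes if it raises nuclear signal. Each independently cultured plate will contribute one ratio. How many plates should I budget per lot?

Counting nuclei as replicates is the familiar trap, and one ratio per independent plate avoids it.

But a replicate calculation assumes there is a difference to detect, and this test seeks it against an activated background. When a second input changes how a marker is produced and lost, the expected difference may shrink to nothing. Repetition then only measures that nothing more precisely.

Our second input is LPS. Delivered to these cells with or ahead of pyridostatin, it eliminates the BG4 increase, possibly because transcription stops exposing foldable DNA. Co-treatment still suppresses cytokines, so I'd be rejecting perfectly usable lots however many plates I ran.

I'll rewrite the test before booking it. Each lot gets compared with vehicle in cells without LPS, still at 25 µM for four hours. I'll budget three independent plates per lot, calculate treated over vehicle mean nuclear intensity on each, and require that unstimulated ratio to be consistently above one.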